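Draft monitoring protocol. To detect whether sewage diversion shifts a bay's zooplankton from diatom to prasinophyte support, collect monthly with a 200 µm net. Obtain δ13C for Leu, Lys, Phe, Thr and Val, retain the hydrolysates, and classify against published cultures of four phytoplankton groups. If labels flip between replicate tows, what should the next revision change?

Comments. This reuses a reference set with fewer measurements than established its performance. When the omitted measurement is what holds two classes apart, slight noise tips samples from one label to the other. The omission here is isoleucine, so flipping could be blamed on patchy plankton while a response to the diversion goes undetected.

Diatoms and prasinophytes need Ile to separate, although all four groups can be distinguished without Lys. Only one library supports this, so verify it before adding tows.

1. Fit the cultures with all six amino acids and with your five, centring each sample on the relevant panel mean.
2. Compare cross-validated diatom and prasinophyte errors, disregarding overall accuracy.
3. If the pair merges, rerun the hydrolysates with Ile included.
4. Until then, pool the pair and report that the shift cannot be assessed by assignment.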